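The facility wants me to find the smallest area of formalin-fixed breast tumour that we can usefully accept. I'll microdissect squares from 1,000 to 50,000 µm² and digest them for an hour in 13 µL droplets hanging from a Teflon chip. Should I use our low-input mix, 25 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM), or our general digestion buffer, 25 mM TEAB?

The label "low-input" is tempting, but that mix earned its reputation in different containers. An advantage that comes from preventing wall losses may vanish, or reverse, when the walls are mostly gone.

On Teflon, with so small a contact area, there's probably little for DDM to rescue. That wouldn't itself predict harm, but counts in hanging droplets can actually fall as DDM is added, through some unknown route. I might then set our minimum too high and turn away workable samples.

I'll start with the plain 25 mM TEAB, at 13 µL. The evidence is narrow and other laboratories don't all agree, so I'll check both solutions at 20,000 µm² and at 1,000 µm², where the balance could differ. With five matched squares per combination, searched separately, I should see whether leaving DDM out holds up at both sizes.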